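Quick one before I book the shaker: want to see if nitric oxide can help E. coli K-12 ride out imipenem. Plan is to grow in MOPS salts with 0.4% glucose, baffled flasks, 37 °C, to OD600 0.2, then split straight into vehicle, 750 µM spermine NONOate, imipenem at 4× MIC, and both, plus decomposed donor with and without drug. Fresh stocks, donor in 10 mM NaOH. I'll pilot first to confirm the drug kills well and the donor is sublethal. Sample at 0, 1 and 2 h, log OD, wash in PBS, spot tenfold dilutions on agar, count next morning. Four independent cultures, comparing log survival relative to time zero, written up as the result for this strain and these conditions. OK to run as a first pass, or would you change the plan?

Let's start with whether the nitric oxide and the drug overlap in time. Spermine NONOate has a half-life of roughly 40 minutes at 37 °C and neutral pH, so release continues, while tapering, across our two hours. Baffled flasks will lose some nitric oxide to oxygen and the headspace, and Hmp will consume more, so protection could fade late. However, imipenem acts quickly on growing cells, and the one-hour sample falls well within the exposure.

Next we ask what else comes with the donor. Spermine can narrow the porin route that imipenem uses, amines can attack the beta-lactam ring, and nitrite accumulates. These could mimic protection, but decomposed donor with drug supplies the same leftovers, so that comparison should expose them. The hydroxide is minor: assuming roughly a hundredfold stock dilution, we add 0.1 mM base to the usual 40 mM MOPS. Imipenem's own instability is handled by fresh stocks, a short exposure and the pilot, which will also show whether 4× MIC kills at this density.

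Could the counts fool us? Imipenem rounds and lyses cells, making OD a poor measure of viability, but we are scoring colonies. Washing and dilution should take carryover well below the MIC. Some damaged cells may burst in PBS, though recovery after a common wash is a reasonable definition of survival. Referencing time zero also avoids dividing by an untreated culture that keeps growing.

The most tempting objection is that nitric oxide stalls respiration and branched-chain amino acid synthesis in minimal medium, and stalled cells tolerate beta-lactams. That would be a mechanism of protection, though, and we are only asking whether protection occurs. The donor-only OD readings and counts will show whether a stall accompanies it.

I would go ahead as planned. I am fairly confident that the risk of a misleading answer is low, since fresh versus decomposed donor isolates the effect of nitric oxide release and the claim is limited to this strain and these conditions. Book the shaker.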